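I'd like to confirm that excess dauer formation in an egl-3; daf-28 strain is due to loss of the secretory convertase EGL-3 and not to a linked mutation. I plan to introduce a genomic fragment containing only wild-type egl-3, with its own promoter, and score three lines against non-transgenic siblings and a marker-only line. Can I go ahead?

You are adding back a protein that may act beyond the cells producing it, which can make rescue a poor guide to location. In this assay EGL-3 can work from the intestine although its key substrates appear neuronal, possibly by secretion. Results vary across labs and phenotypes, so you would need to check that for any claim about tissues.

Your question, though, is which gene is responsible. Whether the enzyme acts in its own cell or after travelling, correction still comes from restoring egl-3, while any linked mutation remains in place.

Go ahead as written. Grow the lines side by side, and take consistent rescue, absent from the marker-only line, as your confirmation.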